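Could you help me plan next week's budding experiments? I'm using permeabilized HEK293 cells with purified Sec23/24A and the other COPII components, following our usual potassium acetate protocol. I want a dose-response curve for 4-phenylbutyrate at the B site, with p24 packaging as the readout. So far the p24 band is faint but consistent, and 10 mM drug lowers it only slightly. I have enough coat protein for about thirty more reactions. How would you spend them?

Most people would raise the dose first, but that leaves a likely competitor in every tube. Acetate binds the B-site arginines that recognize cargo and drug carboxylates, which could explain both your faint band and your small response.

Repeat the titration in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Switch the final membrane wash, resuspension and coat stocks to chloride, and balance sodium with NaCl. Since the size of the interference is unknown, reserve reactions for acetate versus chloride at equal ionic strength, with and without drug.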